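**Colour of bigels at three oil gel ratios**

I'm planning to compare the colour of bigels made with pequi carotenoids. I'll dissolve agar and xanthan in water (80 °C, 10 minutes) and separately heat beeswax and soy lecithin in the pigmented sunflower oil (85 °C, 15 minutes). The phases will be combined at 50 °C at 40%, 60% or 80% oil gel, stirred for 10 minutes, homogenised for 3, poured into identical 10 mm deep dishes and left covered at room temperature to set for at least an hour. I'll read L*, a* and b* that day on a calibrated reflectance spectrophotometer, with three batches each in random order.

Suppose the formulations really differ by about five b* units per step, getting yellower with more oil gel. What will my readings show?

Your readings should show b* rising by about five units from 40% to 60% oil gel and by about five again at 80%, giving roughly ten units overall.

A calibrated reflectance instrument typically repeats to within a few tenths of a unit. Variation between batches will be larger, perhaps around one unit as a rough estimate, but three batches each should still resolve steps of five.

Light passing through to the dish could distort readings from a thin, clear gel. Here, wax crystals and droplets scatter strongly, and all samples are 10 mm deep in identical dishes, so the backing should contribute little. Pigment loss during the brief heating is shared by all three formulations, while covering the dishes and reading them that day leaves little opportunity for drying or fading. Random order keeps any instrument drift from following the oil ratio.

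Report the mean and standard deviation of L*, a* and b* across batches, along with the illuminant and observer settings.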